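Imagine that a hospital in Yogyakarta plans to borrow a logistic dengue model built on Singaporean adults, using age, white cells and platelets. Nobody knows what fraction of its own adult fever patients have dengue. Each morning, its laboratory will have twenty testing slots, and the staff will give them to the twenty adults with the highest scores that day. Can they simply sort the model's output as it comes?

Yes, they can. Unknown prevalence causes trouble when you need a borrowed model's outputs to be real probabilities. Then you need confirmed local diagnoses, since estimating prevalence from the scores is unreliable.

But notice what these staff will use: the order of patients within one hospital. A prevalence adjustment adds the same constant, the local log-odds minus the training log-odds, to everyone's log-odds. Nobody overtakes anybody, and the same twenty people come out on top whatever prevalence you choose. So they should sort the unadjusted scores and test the top twenty.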